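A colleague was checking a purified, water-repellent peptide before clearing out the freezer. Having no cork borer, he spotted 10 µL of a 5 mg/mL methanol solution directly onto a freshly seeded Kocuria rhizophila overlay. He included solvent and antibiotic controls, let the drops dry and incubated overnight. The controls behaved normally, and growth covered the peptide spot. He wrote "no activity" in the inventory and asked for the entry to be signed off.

Inhibition on agar does not always increase with the amount of a hydrophobic peptide. It can be strongest at a light loading and gone at ten times that loading, even though solubility alone would predict a plateau. A spot, like a well, delivers peptide from solvent into watery agar, so the same caution applies. His controls show that the assay worked, but the entry can only say "no inhibition at 50 µg."

Before discarding anything, he should make three serial tenfold dilutions and spot 10 µL of each beside the original, giving 50, 5, 0.5 and 0.05 µg. The middle spots need ample room, since they could clear the most. Inhibition by a dilution next to an overgrown neat spot would show that the vial holds active material. Twofold steps should then locate the optimum and both edges of the active range, and all three belong in the inventory.

The evidence is scant and comes from wells, so he must find any cutoff for spots himself.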